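I would have credited a clear patch in a bacterial lawn to the nearest antimicrobial producer, and I could have been wrong. The lawn is poured as molten agar, which probably sweeps poorly diffusing peptides across the plate, so killing appears far from its source.

I also read about 293T cultures whose production is switched on by withdrawing doxycycline. Rinsing the drug away tends to give lower, more erratic yields than simply changing the medium, probably because it loosens the cells. In both cases, liquid added for one purpose seems to shift something barely attached.

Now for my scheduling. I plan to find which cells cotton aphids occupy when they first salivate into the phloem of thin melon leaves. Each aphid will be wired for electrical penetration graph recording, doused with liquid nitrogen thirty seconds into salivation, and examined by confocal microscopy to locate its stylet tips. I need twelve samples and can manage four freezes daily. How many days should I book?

I too am pouring onto something whose position is my result, and a grip that suffices in stillness can fail in a current. My nitrogen corresponds to the agar or rinse, and my aphid to the peptide or cells. A direct stream tends to knock the insect off and extract its stylets, so a three-day booking would leave me mostly with unmarked leaves.

The rinse can be omitted, but I still have to freeze. I'll therefore pour on the face opposite the aphid. With leaf and wire fixed to one rotatable holder, I'll let the aphid grip the upturned underside, turn it to hang beneath, and pour from above while recording. Practical experience says that even then only one attempt in two or three keeps its stylets. Twelve samples means at least 24 to 36 freezes, so I'll book nine days, add two for dissection losses, and revise after a pilot.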